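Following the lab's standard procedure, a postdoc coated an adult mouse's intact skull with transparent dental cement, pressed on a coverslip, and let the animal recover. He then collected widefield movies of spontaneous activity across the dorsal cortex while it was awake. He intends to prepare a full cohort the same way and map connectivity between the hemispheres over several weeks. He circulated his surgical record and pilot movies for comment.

These movies are formed by light that has crossed bone, adhesive and glass, so a flaw in the adhesive is present in every frame. Methacrylate cement, like cyanoacrylate, tends to trap air and develop opaque spots as it sets. Each spot permanently removes both its own pixels and their opposite partners from the mirror correlations.

For the cohort, I recommend NOA61 optical adhesive alone beneath the coverslip, because he decides when it hardens. He should let the head plate glue dry for ten minutes, place a small bubble-free drop centrally, add the glass, and fill inward from its margins. Only when magnified inspection shows no bubbles should he cover the eyes and apply UV, typically for two to five minutes at 310–330 nm after testing the lamp.

No pretreatment is needed. EDTA does not appreciably improve the view, and urea/detergent windows commonly turn cloudy.

Since groups disagree about which adhesive performs best, he should score obstruction and vessel visibility at surgery and each week, including in his pilot mouse, and mask any blind spots bilaterally.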